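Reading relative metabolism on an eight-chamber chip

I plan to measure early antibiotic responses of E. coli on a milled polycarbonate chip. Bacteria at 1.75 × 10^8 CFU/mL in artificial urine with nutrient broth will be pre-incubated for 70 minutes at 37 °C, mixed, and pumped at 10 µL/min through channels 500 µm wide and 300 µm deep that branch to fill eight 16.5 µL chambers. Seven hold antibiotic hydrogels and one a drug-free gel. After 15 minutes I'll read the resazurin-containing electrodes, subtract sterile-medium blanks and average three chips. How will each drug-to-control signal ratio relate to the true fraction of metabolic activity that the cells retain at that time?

Each ratio should approximate the fraction of activity retained, provided every chamber starts with similar cell numbers. Could the branches deliver different concentrations and mimic a drug effect? That would require cells to settle or be sorted on the way. E. coli are only 1 to 2 µm long, tiny beside these channels, and flow at roughly 1 mm/s in the inlet carries them through far faster than they sink. Each chamber receives roughly three million cells, so random variation is below 0.1%. Unequal flow would alter filling time while leaving concentration essentially unchanged. The straightforward reading therefore holds, and a ratio of 0.5 means roughly half the control's resazurin-reducing activity over your 15-minute exposure.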